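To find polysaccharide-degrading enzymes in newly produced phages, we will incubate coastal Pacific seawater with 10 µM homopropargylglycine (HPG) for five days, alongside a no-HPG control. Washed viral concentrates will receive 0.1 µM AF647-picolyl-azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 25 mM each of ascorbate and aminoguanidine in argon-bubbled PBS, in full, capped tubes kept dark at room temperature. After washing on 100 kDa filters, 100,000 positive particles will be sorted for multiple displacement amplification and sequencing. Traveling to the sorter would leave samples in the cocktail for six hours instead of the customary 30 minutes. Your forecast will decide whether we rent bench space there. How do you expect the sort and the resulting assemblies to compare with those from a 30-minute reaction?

The journey gives these particles twelve times longer with copper and ascorbate, so we should work out which reactions can use that time. The worrying one makes peroxide and then radicals, which can damage capsids and break DNA. A damaged phage might still sort brightly yet amplify poorly, because displacement amplification favors long, intact templates.

That chemistry needs an oxidant, however. In an aerated tube, ascorbate keeps reducing copper while fresh oxygen keeps arriving. Your buffer is argon-bubbled, and your tubes are full and capped. Some oxygen will enter with the sample and reagents, but much of it should be consumed early, during the half hour both treatments share. Damage should therefore level off instead of growing twelvefold. The fivefold excess of THPTA over copper offers further protection.

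What else might accumulate? Oxidized ascorbate yields products that crosslink proteins, but little should form without oxygen, and aminoguanidine is there to trap them. Darkness protects the dye, and most phages tolerate six hours in saline at room temperature. Air returns during washing, but that happens on either schedule.

The labeling itself can continue, since the copper stays active. With only 0.1 µM dye, thirty minutes may leave some HPG unreacted, so the longer incubation could lift a few dim particles over the gate. Nonspecific staining could also creep upward, although dilute dye and filter washing should keep it modest. As for the assemblies, uneven amplification and a preference for small, circular, single-stranded genomes will probably limit enzyme discovery, whichever timing you choose.

My forecast is a similar sort, perhaps slightly brighter, and assemblies of comparable length and gene content, so I would not rent the bench. Keep the tubes sealed until you are ready to wash, and set the gate with a no-HPG control that has made the same six-hour trip. I am reasonably confident, with most of my doubt resting on how well the caps exclude air.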